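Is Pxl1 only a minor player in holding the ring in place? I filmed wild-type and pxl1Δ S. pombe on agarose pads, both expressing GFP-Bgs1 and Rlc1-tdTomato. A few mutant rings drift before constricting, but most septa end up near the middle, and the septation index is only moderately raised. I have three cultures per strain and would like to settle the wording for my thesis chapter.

Don't call the role minor. GFP-Bgs1 partially suppresses ring sliding and septation defects in pxl1Δ, so you are probably underestimating Pxl1. Sharing the tag does not cancel this, because wild-type septa are already centered and only the mutant improves. The fusion reportedly helps an rng2 mutant lacking its IQ motifs too.

Grow wild type and pxl1Δ with and without GFP-Bgs1, keeping Rlc1-tdTomato in all four, and stain with Calcofluor White. From cell length L and septum distance d to the nearest tip, calculate percent offset as 100 × (L/2 − d)/L. Report the distribution and the fraction above 10%, and count singly septated and multiseptated cells separately. With untagged Bgs1, expect roughly a third of mutant septa to exceed that cutoff.

Take your main effect from the pair with untagged Bgs1. Subtract that effect from the tagged pair's, with a confidence interval across cultures. A negative value indicates suppression. The evidence rests on one construct, so check yours this way.

Until then, write: "Pxl1 contributes to ring positioning in the GFP-Bgs1 background, where its effect is probably underestimated."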